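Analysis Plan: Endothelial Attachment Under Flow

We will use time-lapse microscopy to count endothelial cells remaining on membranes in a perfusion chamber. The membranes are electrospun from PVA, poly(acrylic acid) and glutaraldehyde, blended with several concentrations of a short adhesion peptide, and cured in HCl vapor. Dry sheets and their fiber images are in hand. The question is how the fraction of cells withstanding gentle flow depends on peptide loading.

Differences in these counts arise from peptide still present at seeding, which depends on the first liquid the cured sheet meets. Priming with water or medium would extract the peptide and make every loading behave like plain PVA. All sheets, including peptide-free controls, will therefore first spend 12 hours in 1 M NaOH at room temperature, followed by medium washes until the pH holds at its fresh value. We will then plot the count after flow divided by the count before flow against loading. Sheets wetted before the alkali will be excluded, since their nominal loading is unreliable.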